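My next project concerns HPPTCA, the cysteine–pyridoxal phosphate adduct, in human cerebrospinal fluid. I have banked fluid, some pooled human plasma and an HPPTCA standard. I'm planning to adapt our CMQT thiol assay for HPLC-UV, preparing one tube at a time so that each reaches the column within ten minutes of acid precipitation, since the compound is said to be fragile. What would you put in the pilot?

Build the pilot around a five-hour wait after label and acid. Unlabelled HPPTCA is fragile, but in human plasma its CMQT peak increases for about five hours after acidification at room temperature and is then stable for two days or more. Injecting within ten minutes misses much of it, even though the cysteine peak is already steady.

Spike both fluid and plasma with HPPTCA. To 50 µL of each, add 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Follow after 15 minutes with 10 µL of 0.1 M CMQT, and after another five with 10 µL of 3 M perchloric acid. Keep these and the calibrators at room temperature for five hours, then centrifuge. Use C18, 0.1 M trichloroacetic acid (pH 1.7) with an acetonitrile gradient, and 355 nm detection.

The time course is known for plasma and may differ in cerebrospinal fluid, so inject both extracts again several hours later. When the fluid's peak proves steady within your usual assay variation, take the banked specimens through that same schedule.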